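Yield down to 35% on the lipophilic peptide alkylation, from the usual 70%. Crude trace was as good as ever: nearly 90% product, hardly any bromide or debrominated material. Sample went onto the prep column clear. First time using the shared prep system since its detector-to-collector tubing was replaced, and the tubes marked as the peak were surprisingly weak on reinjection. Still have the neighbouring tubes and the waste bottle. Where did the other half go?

Most likely it's in the neighbouring tubes or the waste. The new tubing probably changed the delay volume, so the collector is switching out of step with the detector.

1. Keep everything, and run LC-MS on three or four tubes either side of the peak. Longer or wider tubing puts product in later tubes, while shorter or narrower tubing puts it earlier.
2. If those are weak, check the waste. Dilute it with water, keeping the peptide dissolved, capture it on C18 and repurify.
3. If neither has it, check the new fittings for leaks and wash the column with strong acetonitrile/isopropanol, collecting the wash.

Before the next run, measure the delay with a dye, update the setting and tell the other users. Until then, collect everything around your peak.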